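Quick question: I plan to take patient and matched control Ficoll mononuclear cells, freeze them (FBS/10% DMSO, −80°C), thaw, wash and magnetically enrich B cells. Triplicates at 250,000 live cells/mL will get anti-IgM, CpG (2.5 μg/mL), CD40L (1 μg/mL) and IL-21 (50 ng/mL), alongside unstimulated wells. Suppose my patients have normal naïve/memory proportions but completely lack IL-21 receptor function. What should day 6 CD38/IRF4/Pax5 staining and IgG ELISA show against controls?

The CpG matters here, because TLR9 stimulation can drive some memory B cells to become plasmablasts without IL-21. Your patients have normal memory proportions, so expect a substantially reduced response with some residual differentiation.

Freezing could cost cells or shift the subset balance, but B cells generally tolerate it well, both groups get the same treatment, and you plate by live count. It would have to harm patient cells selectively and severely to mimic the loss of IL-21 signalling, and there is no reason to expect that.

On day 6, stimulated controls should have a clear CD38-high, IRF4-high, Pax5-low population and IgG well above their unstimulated wells. Patient cells should still activate and divide through the B cell receptor, CD40 and TLR9, but expand less, with most remaining Pax5-positive, IRF4-low or intermediate, and without high CD38. Their plasmablast fraction and secreted IgG should both be markedly lower than in controls, though probably above background. Unstimulated wells from both groups should show poor survival, almost no plasmablasts and little IgG.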